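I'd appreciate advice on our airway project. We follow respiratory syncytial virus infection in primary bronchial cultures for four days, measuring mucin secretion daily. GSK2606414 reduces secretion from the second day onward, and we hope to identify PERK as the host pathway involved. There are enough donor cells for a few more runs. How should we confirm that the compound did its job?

Most people check PERK and its targets, which leaves any change in IRE1α unseen. Instead, blot PERK together with phosphorylated and total IRE1α on all four days, comparing IRE1α's phospho/total ratio with vehicle. Read the sensors directly, since their phosphorylation can persist after ATF4 and spliced XBP1 decline. During Zika infection of A549 cells, this compound partly blunts phospho-IRE1α at 48–72 hours, but not at 24, and titration offers no known selective window. That narrow evidence may not transfer to your cultures. If your ratio also falls, test secretion with an unrelated PERK inhibitor.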